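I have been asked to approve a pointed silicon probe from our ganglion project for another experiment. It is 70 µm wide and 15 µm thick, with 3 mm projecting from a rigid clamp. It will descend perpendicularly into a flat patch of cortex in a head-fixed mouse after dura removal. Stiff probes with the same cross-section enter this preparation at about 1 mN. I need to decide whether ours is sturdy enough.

I would assume a free tip (K = 2) for a curved, mobile, tough-sheathed target, where skating or rolling can cut the buckling load eightfold. Here the probe meets flat, stable cortex squarely, so I can use the ordinary pinned value, K = 0.7.

With E = 169 GPa, L = 3 mm and I = width × thickness³/12, I get π²EI/(KL)² ≈ 7.4 mN. That is about seven times the entry force, leaving room for scatter and fabrication tolerance. I will approve the probe as it is and watch the first insertions as usual.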